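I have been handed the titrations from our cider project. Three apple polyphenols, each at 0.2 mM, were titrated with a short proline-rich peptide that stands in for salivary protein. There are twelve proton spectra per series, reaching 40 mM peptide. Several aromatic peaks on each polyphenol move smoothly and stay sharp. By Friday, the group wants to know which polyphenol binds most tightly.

Following one peak per compound would be quickest, but protons on one molecule can give Kd values different enough to reverse my order. Averaging is risky too, because extreme values often come from tiny or nearly straight curves.

I will first fit every resolved, nonexchanging proton to δ = δ₀ + Δδmax·L/(Kd + L), where L is the excess peptide concentration. Those fits are my diagnostic. If they agree, or only small or nearly linear shifts stray, I will fit one Kd per polyphenol, letting each proton keep its own δ₀ and Δδmax. That favors the larger shifts. I will rank those constants and show the individual values beside them.

If large, saturating shifts conflict even after pH and referencing checks, I must report them separately. A compound giving only straight lines stays unranked.

Then I will drop each proton in turn and refit. Any order that flips gets labeled probe-dependent, with the proton named. I have not established that pooling suits these compounds, so an important lead needs confirmation by another technique.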